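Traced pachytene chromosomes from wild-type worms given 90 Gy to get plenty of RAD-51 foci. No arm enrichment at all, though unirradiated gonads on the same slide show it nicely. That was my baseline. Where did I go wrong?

Your technique is probably fine, but 90 Gy is too high for an arm enrichment baseline. The bias tends to survive up to about 30 Gy, but excess breaks can flatten it by around 60 Gy, and still higher doses can favor the center. The unirradiated gonads show that your staining and tracing work.

Use unirradiated wild type as your baseline, and get your numbers by tracing more nuclei in early to mid pachytene, where foci peak. A few hundred foci per genotype, from about ten gonads across three experiments, is a sensible start. Divide each axis into thirds and compare the fraction in the middle with the one third expected by chance, summarizing by gonad.

If you need more foci per nucleus, try 10 to 30 Gy, which should give roughly 12 to 25 in mid pachytene an hour later. Yield and pattern vary between labs, so first check both at 0, 10, 20 and 30 Gy. Avoid using rad-54 mutants or RNAi to accumulate foci, since blocking RAD-51 removal also flattens the distribution.

Keep the 90 Gy data, since they suggest your tracing doesn't create an arm bias by itself. If induced breaks are your real interest, give spo-11 mutants 5 to 10 Gy and fix an hour later, so that foci are resolvable and nearly all come from radiation.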